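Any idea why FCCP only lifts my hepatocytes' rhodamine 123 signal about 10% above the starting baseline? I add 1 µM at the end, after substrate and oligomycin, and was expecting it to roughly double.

My best bet is that you've loaded too little dye for quench mode. FCCP only gives a big rise if the dye was self-quenched inside mitochondria, and hepatocytes also pump rhodamine 123 out.

Watch the images as you add FCCP to a fresh dish, without oligomycin, to separate the possibilities:

1. If mitochondrial staining turns diffuse but the cell barely brightens, there's too little quenching. Try 10 µg/ml for 15 to 20 minutes at 37°C, wash briefly and record promptly, measuring whole cells.
2. If mitochondria stay sharp, FCCP is too weak. Use fresh stock and titrate from 1 to 5 µM in buffer without albumin or serum, which bind it.
3. If the signal jumps and quickly fades, released dye is escaping and you may be missing the peak. Image every two to three seconds.
4. If you get a large, lasting rise, your full run is probably losing dye through efflux or bleaching. Shorten it, reduce illumination and check drift in an untreated dish.

Also measure the rise from just before FCCP, after background subtraction, since substrate and oligomycin lower the signal first. Doubling isn't guaranteed. If the response stays small, use 10 to 20 nM TMRM kept in the bath, where FCCP gives a fall.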